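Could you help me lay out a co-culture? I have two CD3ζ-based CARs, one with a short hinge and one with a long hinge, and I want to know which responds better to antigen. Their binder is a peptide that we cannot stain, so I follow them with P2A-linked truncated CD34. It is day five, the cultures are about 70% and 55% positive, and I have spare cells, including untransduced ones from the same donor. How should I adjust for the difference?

Hold off on adjusting until you have detected the receptors themselves. Either culture could be rich in CD34 yet almost devoid of CAR, and you would mistake that for an effect of hinge length. Evidence on how common this is remains thin, but a western blot will check your pair.

1. Wash and lyse about five million cells from each culture today, including the untransduced cells.
2. Separate equal protein under reducing conditions. Probe for cytoplasmic CD3ζ at about 0.2 µg/mL, and for GAPDH using another species and channel.
3. Locate the transduction-specific band above native CD3ζ, which runs near 16 kDa. Divide its unsaturated signal by GAPDH, then by 0.70 or 0.55 as appropriate. This approximates total CAR per transduced cell, without showing where it sits.

If expression is similar, dilute the higher culture to 55% with untransduced cells and count CD34-positive cells as effectors. A large gap makes the comparison confounded. If one band is barely there, plating more cells will not help. Sequence that plasmid and try it marker-free. Should expression and function recover, compare both hinges that way.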